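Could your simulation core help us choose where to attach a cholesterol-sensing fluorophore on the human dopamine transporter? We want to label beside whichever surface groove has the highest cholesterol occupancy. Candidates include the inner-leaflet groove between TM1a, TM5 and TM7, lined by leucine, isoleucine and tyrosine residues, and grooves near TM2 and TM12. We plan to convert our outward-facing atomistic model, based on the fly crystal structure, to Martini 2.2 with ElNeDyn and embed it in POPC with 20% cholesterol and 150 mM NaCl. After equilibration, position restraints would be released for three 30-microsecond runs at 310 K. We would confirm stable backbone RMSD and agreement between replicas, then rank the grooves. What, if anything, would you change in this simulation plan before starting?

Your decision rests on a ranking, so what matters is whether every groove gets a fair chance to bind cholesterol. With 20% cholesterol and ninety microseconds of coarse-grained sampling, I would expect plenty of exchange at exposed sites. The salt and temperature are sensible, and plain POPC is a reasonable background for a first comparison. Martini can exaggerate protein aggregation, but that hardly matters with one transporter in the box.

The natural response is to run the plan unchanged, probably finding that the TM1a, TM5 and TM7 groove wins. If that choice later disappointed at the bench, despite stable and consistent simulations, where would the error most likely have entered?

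I would look at whatever the proposed checks cannot see. ElNeDyn connects backbone beads, so a steady backbone RMSD is nearly guaranteed. Replica agreement tests sampling and would not expose an error built into the model. Neither tells you whether the side chains still point the right way after position restraints are released.

That matters because cholesterol packs against those side chains. The tyrosine in the TM1a groove is large enough that turning from the protein core towards the membrane would reshape the site without moving a helix. Reasoning identifies this as a risk, but cannot say whether it will happen or whether occupancy would rise or fall. You would have to watch the orientations to find out.

I would add a brief pilot that measures each bulky groove residue's orientation against the mapped atomistic structure. Wherever one swings out and stays there without support from the crystal structure or atomistic behaviour, restrain it internally to its reference orientation through both equilibration and production. Set the restraint strength to reproduce that orientation, without regard to the occupancy it gives, and then rank the grooves as planned. I am fairly confident this makes the comparison more trustworthy, although the winner remains open.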